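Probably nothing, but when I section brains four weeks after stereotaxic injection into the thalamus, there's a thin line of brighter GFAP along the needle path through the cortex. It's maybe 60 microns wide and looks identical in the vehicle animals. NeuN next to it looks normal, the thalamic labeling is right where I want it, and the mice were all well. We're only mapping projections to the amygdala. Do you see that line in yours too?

That line is normal, and it's routinely seen after stereotaxic injections. Astrocytes react wherever a needle passes and leave a narrow GFAP-positive scar that can persist for months. It stands out in cortex because healthy gray matter astrocytes there express little GFAP. A track about 60 microns wide, identical in vehicle animals and bordered by normal NeuN, is what a clean injection looks like at four weeks.

It shouldn't affect your map of thalamic projections to the amygdala, and I wouldn't change the surgery or add controls. As you image, just glance along the track in the tracer channel for labeled cortical cell bodies, since reflux could add axons from a second source. If the labeling is confined to the thalamus, carry on. The line is even useful for confirming your trajectory against the atlas and choosing the section for your injection site figure.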